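Can a film that holds more drug release less of it? It can, when nanoparticles of a barely soluble drug are packed into a gel that breaks up slowly. Dissolved drug probably accumulates and precipitates before it can leave. More generally, concentrating a material that readily clusters may reduce the very output being measured.

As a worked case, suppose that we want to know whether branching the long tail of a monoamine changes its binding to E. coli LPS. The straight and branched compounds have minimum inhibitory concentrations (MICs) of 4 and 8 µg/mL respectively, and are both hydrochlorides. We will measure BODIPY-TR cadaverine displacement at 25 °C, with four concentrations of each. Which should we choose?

We are setting the loading of two self-associating compounds, so we cannot assume that higher means stronger. The dose answers to the film's payload, and fluorescence to its released drug. Dosing towards an expected plateau might understate either compound, and suggest that branching helps when it hinders.

The resemblance stops at the pattern. These wells may stay clear, and the loss probably comes from probe quenching itself within mixed amphiphile–LPS micelles, which controls without LPS cannot detect. Sparse evidence puts strong displacement as low as a quarter of the MIC, and the downturn at around twice the MIC, sometimes below the pure compound's critical micelle concentration. Choose 0.5, 1, 2 and 4 µg/mL for the straight compound, and 1, 2, 4 and 8 µg/mL for the branched one. Shift a series down if it peaks early, and compare matched molar concentrations where both are still climbing.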